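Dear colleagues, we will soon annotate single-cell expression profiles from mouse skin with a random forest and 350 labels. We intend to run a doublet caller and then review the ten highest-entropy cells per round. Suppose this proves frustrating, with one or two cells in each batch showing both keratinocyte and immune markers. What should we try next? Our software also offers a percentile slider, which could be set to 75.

The slider would deal with a few bad items by abandoning the whole region in which they turn up. When faulty cases and valuable ones both look confusing, a retreat from confusion loses both. Settling on a narrow band also reduces variety, and these two losses are the probable reason that such retreats backfire.

You would see fewer mixed profiles, perhaps, but you would also give up the eight or nine useful cells in each batch. Sessions could feel smoother while the classifier learned less.

On cleaned data, selecting around the 75th percentile is worse even than choosing at random. The ranking under heavy doublet contamination is unknown, so revisit the doublet caller's settings and remove what it missed. Then continue from the top of the entropy list. Inspect each candidate, reject those with convincing evidence of two cells, and take the next in line until you have ten. Before adopting even the 95th percentile, test it against random selection at equal budgets on annotated data.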